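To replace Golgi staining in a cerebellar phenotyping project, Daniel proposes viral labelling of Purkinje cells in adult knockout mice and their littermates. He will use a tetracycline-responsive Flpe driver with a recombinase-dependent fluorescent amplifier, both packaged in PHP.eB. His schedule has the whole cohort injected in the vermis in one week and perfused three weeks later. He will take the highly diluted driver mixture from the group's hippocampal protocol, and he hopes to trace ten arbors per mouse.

Test much more driver in a few mice before injecting the cohort, beginning at a driver:amplifier ratio of 1:30. Purkinje cells are sparsely labelled at that ratio, even though it supplies 30–300 times the driver appropriate for CA1. Daniel's hippocampal mixture could well fall short of ten arbors, and his schedule would reveal this only after every animal had been used.

He should start by reading the vector records. The suggested ratios apply to a TRE-tight driver at 1.85 × 10^13 vg/ml and an amplifier at 1.33 × 10^13 vg/ml. Different titres require adjusted volumes, and a different TRE variant could shift the useful range.

Next he should add a constitutive marker with a contrasting colour. Without it, a nearly blank section could mean either a missed injection or infected cells that never switched on.

For the first mixture, he combines 3 µl of full-strength amplifier with 1 µl of a tenfold driver dilution and 1 µl of a twofold marker dilution. Two further tenfold steps in the driver alone give 1:300 and 1:3,000. Each pilot mouse receives 250 nl of one mixture at the same vermis coordinates.

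Three weeks later, he calculates labelled Purkinje cells divided by infected Purkinje cells and attempts some actual tracings. He should sample both the centre, where labelling is heavier, and the periphery. Some interneurons will appear at 1:30 and must be left out of the count, while granule cells remain unlabelled.

The regional difference might come from how active the promoter is, how much the TRE leaks, or how virus travels and enters cells, but the tracings can guide his choice without resolving that. He should select on separable arbors, since 1:30 is a serviceable first setting with possible room for improvement.

The review's decision is to postpone the cohort until the pilot is read, then give both genotypes the selected mixture.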